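Staining for the protein S100B is meant to count astrocytes, a class of support cells in the brain. At the midline of the mouse corpus callosum it works well, but farther to the side many astrocytes lack the protein, and the count falls short.

Enzymes that clip galactose from sugar chains are used to reveal which chains end in it. In zebrafish eggs, some chains end in one galactose attached to another, which the usual bovine enzyme leaves untouched, so they score as negative. Both methods demand a feature that only some targets possess.

**Worked case**

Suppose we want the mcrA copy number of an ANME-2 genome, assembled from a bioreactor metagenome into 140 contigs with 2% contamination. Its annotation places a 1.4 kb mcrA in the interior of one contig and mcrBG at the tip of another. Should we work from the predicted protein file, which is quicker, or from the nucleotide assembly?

The protein file holds only what a gene caller recognised, and any such filter loses atypical members of a class. A gene severed at a contig tip can be as invisible as an unstained astrocyte or an unclipped chain, making two copies look like one.

In the related ANME-1, a solitary mcrA of this size can be a truncated second copy between XerC/XerD-type integrases, while a scrap of the operon copy lies unannotated after mcrG. For ANME-2 this is only a suspicion, and testing it takes the nucleotide assembly. Examine the short gene's neighbours, run a six-frame search beyond mcrG, and align any hit and the short gene to full-length McrA. Shared positions with different flanks would indicate two loci.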